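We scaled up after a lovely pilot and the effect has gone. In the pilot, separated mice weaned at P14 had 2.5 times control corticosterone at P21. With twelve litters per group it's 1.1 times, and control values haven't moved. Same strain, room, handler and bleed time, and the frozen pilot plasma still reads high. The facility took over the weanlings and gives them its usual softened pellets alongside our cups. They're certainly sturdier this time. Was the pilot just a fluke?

Probably not. My best bet is that the softened pellets removed much of the stressor. Check the composition sheet for your cups, as many recovery gels are low in protein and fat and lack vitamins. Fed alone from P14, these can stunt growth and raise corticosterone, probably through undernutrition. Adding chow weakens that, and moistened chow alone may give no rise. The frozen plasma argues against an assay problem. Small pilots do overestimate effects, though, so 2.5-fold may have been generous.

Compare P14 to P21 weight gain in both runs, plot it against corticosterone by litter and sex, and check whether one or two litters drove the pilot. Ask the staff exactly what they provide, including any extra heat, gel or nesting. If the high values belong to the poorest growers, that supports the feeding explanation without proving it.

To confirm it, you could split separated litters between cups alone and cups plus pellets, with normally reared controls alongside. That needs vet and ethics agreement, daily weights and rescue criteria, so keep the pellets going meanwhile. It's only worth doing if you want to model combined separation and nutritional stress.

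If your question is about losing maternal care, I'd keep the better feeding and test corticosterone response and recovery after a brief stressor, which can differ even when baseline doesn't. Size that from a fresh pilot on this diet. Limited bedding from P2 to P9 is a good fallback. Whichever you choose, write the weanling care, including the exact diet and chow access, into the SOP so it survives the next handover.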